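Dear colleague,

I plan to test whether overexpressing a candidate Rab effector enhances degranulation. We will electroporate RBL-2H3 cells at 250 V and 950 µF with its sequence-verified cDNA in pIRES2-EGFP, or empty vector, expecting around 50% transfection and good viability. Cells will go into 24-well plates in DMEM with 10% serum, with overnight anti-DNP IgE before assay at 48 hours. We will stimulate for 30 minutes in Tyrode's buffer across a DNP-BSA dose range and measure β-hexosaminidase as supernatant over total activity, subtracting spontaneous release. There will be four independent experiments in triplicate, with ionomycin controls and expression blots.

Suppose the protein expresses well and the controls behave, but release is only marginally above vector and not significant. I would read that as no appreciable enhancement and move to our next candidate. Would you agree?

The question is whether a real enhancer could give you a marginal result while every control behaved. Saturating stimulation could hide one, but your antigen range should include submaximal doses with room for an increase. Electroporation could blunt secretion, but 48 hours of recovery, good viability and a normal antigen response in the vector cells would make that unlikely. Interference from EGFP is also a small concern, because the IRES leaves your effector unfused.

The harder problem is which cells supply the signal. β-hexosaminidase comes from every cell in the well, whereas only about half will carry the plasmid. As a rough illustration, if expression raised release from 30% to 40%, the well would read 35%. That five-point difference could easily be lost in the daily variation of RBL-2H3 responses, although the expressing cells had improved by a third. Transient expression is also very uneven, so if only the brightest third of transfectants made enough protein, the same effect would shrink to under two points.

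Your controls would not reveal this dilution. A strong band can come from a minority of highly expressing cells, and ionomycin shows only that the population can secrete. Dividing by total activity does not help, since untransfected cells contribute to both measurements. Nor can you rescue the result by correcting for transfection efficiency, because that scales up the uncertainty along with the effect.

I would therefore not drop the candidate on that result. It would argue against a very large enhancement, but I am fairly confident that it leaves a real risk of missing a worthwhile one. The one change I would make is to sort EGFP-positive cells from both arms at about 24 hours, using matched gates, then replate them for overnight recovery and sensitisation before the same assay. If release still tracks vector closely enough to exclude the increase you care about, moving to the next candidate would be reasonable.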